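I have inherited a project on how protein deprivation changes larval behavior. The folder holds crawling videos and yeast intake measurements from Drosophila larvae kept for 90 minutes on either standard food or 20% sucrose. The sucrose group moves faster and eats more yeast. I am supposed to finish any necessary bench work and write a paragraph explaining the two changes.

My first impulse is to give both changes one cause, but what else did those larvae lose? The sucrose works out to 200/342, or 0.58 M, enough to draw out water. I should expect roughly doubled drinking. The yeast data tell me they want protein, and leave open why they move faster.

What I need most is to give back water alone. I will allow 15 minutes on it after the sucrose, then film those larvae beside fed ones and ones that stayed on sugar. A return to fed speed would implicate water balance, since they will have had no protein. Anything left over might be nutritional. I will test yeast intake after rescue separately and keep every rinse equally short.

I also want drinking measurements, including from larvae starved on wet paper, which should be hungry without being thirsty. Even so, I will only be inferring dehydration.

For now, my paragraph will report protein appetite and say that the speed may reflect thirst, possibly alongside protein hunger, which these data cannot separate.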